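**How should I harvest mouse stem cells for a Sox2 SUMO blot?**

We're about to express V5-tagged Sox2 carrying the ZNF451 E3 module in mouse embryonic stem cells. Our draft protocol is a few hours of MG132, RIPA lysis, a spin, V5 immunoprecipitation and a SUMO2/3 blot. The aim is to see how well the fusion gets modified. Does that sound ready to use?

**Best answer:** Test the MG132 step first. With the equivalent p53 fusion from cleared HEK293 lysates, it lowers the SUMO2/3 signal it was meant to save. That may not carry over to Sox2, and proteasome inhibition gives different answers in different labs.

Compare drug and vehicle using both RIPA and hot SDS, which also recovers insoluble material. Dilute the SDS, immunoprecipitate, and divide SUMO2/3 by V5. If the ratio drops only in RIPA, move to hot SDS. Keep MG132 if the ratio climbs, and delete the step if it stays flat or drops both ways.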